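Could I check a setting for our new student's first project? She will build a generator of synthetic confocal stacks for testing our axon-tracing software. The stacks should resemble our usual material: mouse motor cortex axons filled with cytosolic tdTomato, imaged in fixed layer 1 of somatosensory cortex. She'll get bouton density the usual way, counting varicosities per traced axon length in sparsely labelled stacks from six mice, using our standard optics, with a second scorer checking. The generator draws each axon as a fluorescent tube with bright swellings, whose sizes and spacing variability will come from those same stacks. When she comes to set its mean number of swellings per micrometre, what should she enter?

Her count will register places where a tdTomato-filled axon looks wider and brighter because it holds more cytosol. Synaptic boutons produce that appearance, but so can mitochondria, cargo accumulations and beading during fixation, while a synapse on an unswollen stretch will go uncounted, though labs report mixed results on how often varicosities and synapses fail to match. Those differences would matter if she were estimating synapse density. Her generator, however, draws visible swellings, and your tracing software encounters them whatever they contain. A nonsynaptic swelling in your usual fixed material belongs in the simulation, and a synapse with no swelling needs nothing drawn.

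The optics could also hide small swellings or merge close neighbours. But she is counting with your standard optics and taking sizes and spacing from the same stacks, so all three parameters describe the same visible population. Raising the density to allow for unseen swellings, then giving them the sizes of visible ones, would make the synthetic axons too beaded.

Crossing axons or noise could produce bright spots that are mistaken for varicosities. Sparse labelling makes crossings uncommon and generally recognisable in three dimensions, and the second scorer limits doubtful calls. Density also varies with projection, layer and animal, but she is sampling the material you want to imitate, and six mice are ample for setting a simulation mean.

I see little risk of a mismatch between what she counts and what the generator draws. She should enter her measured mean number of varicosities per micrometre of traced axon, with no correction.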